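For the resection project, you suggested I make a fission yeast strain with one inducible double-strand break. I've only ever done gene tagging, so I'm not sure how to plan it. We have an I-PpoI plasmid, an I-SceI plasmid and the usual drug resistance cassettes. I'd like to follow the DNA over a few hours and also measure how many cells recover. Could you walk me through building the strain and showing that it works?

I'd use I-PpoI under a tetracycline-inducible promoter, since resection timing needs fast, synchronous cutting. The catch is that I-PpoI also cuts the rDNA repeats, so request a published strain with resistant rDNA, ideally with the inducible enzyme already integrated. I-SceI avoids that problem and is fine for survival assays, but tends to cut more slowly. Avoid nmt1, which takes about 16 hours to induce.

Insert the site just as you would a tag. Amplify a resistance cassette with the recognition site in one primer and 80 to 100 bases of homology at each end, targeting a unique intergenic region mid-arm, with essential genes on both sides and no nearby flanking direct repeats. Near a chromosome end, cells can lose the tip and gain a new one by recombination, so nearly all may recover despite efficient cutting. Check both junctions, sequence the site and freeze two isolates. Keep an enzyme-only strain as your control.

Induce log-phase cells with about 3 µM anhydrotetracycline and sample at zero, then hourly for five hours. Measure cutting by qPCR across the site, normalized to an uncut locus, aiming for about 80% within two hours. For resection, compare ApoI-digested and mock-digested DNA by qPCR across ApoI sites roughly 0.3, 3 and 10 kb away. Single-stranded DNA resists digestion and still amplifies.

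For recovery, wash out the inducer at each time point, plate about 300 cells and compare colonies with uninduced samples. Continuous induction should kill nearly everything except the control. Start from fresh stocks, because leaky expression selects for uncuttable sites.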